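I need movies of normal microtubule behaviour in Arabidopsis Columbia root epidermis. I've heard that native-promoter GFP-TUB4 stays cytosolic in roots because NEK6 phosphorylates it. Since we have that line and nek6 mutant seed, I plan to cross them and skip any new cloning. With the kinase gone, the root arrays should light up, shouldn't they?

Keeping wild-type GFP-TUB4 leaves you with a reporter that labels shoots but misses root arrays, and your cross may not cure that. Phosphorylation is probably involved, but NEK6 acting on Thr166 in vitro does not establish that removing it restores root labelling. Losing NEK6 could also alter the behaviour you want to film.

T166A labels root microtubules strongly whatever the mechanism. Put N-terminally tagged TUB4 T166A under the TUB4 promoter in Columbia, check elongation and twisting against untransformed roots and dynamics against another marker, and film that line.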